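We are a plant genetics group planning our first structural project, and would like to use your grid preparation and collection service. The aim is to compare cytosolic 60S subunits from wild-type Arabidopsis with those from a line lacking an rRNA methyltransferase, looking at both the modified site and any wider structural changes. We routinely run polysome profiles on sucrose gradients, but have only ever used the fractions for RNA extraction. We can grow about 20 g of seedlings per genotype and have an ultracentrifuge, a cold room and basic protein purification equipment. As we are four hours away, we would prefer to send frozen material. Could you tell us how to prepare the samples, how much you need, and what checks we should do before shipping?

Frozen, purified 60S subunits travel well, and 20 g should be enough. Aim for 20 µL per genotype at an A260 of about 65 (roughly 2 µM), ideally from two independent preparations. Practise on wild type first.

1. Grind seedlings in liquid nitrogen and extract in your usual detergent-containing polysome buffer, omitting cycloheximide and heparin. Clarify, then pellet through 1 M sucrose, for about four hours at 170,000 g and 4 °C.

2. Resuspend in 20 mM HEPES pH 7.5, 500 mM KCl, 2 mM magnesium chloride and 2 mM DTT. Split with 1 mM puromycin for 15 minutes on ice, then 15 at 30 °C. Avoid EDTA, which distorts subunits.

3. Separate on 10 to 35% gradients in that buffer and collect the centre of the 60S peak.

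4. Exchange into 20 mM HEPES pH 7.5, 100 mM potassium acetate, 5 mM magnesium acetate, 1 mM DTT and 12% sucrose using a 100 kDa concentrator. Omit glycerol, which reduces contrast. Keep the sucrose identical for both genotypes, because without it free subunits can aggregate and their outer rRNA can become disordered, which could be mistaken for a mutant effect.

5. Snap-freeze 5 µL aliquots and ship on dry ice with spare sucrose-free buffer. We will dilute tenfold just before making grids, giving 200 nM subunits and 1.2% sucrose. The best level for plant 60S is uncertain, so we will screen around that for clumping and contrast.

Beforehand, send us gradient traces, A260/A280 (expect about 1.9 to 2.0), and RNA and protein gels. Check that a thawed aliquot still gives one 60S peak. Also confirm loss of methylation biochemically, because seeing a methyl group needs about 2.5 Å resolution or better.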